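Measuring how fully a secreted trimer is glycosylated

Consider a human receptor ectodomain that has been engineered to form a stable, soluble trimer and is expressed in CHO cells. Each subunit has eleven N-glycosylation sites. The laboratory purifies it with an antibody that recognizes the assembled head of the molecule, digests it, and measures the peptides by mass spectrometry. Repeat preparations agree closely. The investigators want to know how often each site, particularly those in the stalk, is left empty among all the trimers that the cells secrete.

The usual approach is to analyze the antibody eluate and trust the stalk sites because they lie far from the epitope. However, an antibody that depends on conformation or glycans selects whole molecules, which may differ from the rest at any position. Occupancy can be inflated by around 20 percentage points or more, so a site that seems one-tenth empty could be nearly one-third empty. Missing glycans may accompany folding defects that weaken binding, although this is unproven. Neither stabilization nor agreement between replicates excludes the bias.

First define the population. If the antibody eluate is the product to be used, its own occupancy is the answer. To describe all secreted trimer, proceed as follows.

1. Express a tagged construct in at least two independent productions. Split each harvest between antibody capture and tag capture.
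2. Separate the tag eluate by size exclusion to remove monomers and dimers. Check the trimer on a native gel, bearing in mind that correct size does not prove native folding.
3. Process both portions identically. For each site, calculate G/(G + U), where G and U are the glycosylated and unglycosylated peptide signals.
4. Judge each site's difference between routes against the variation between productions. An average over sites can conceal the few that differ.
5. Report the tag-purified values as the estimate for secreted trimer, and label every figure with its route.

For a further check, analyze the trimers in the antibody flow-through. If a fraction f of trimers was captured, overall occupancy should equal f × bound occupancy + (1 − f) × unbound occupancy.

When only antibody data exist, report them for that fraction and state that overall vacancy may be substantially higher. Apply no fixed correction, because the evidence is limited, the affected sites may vary, and an antibody hindered by a glycan could reverse the effect. Neither route detects protein degraded before secretion.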